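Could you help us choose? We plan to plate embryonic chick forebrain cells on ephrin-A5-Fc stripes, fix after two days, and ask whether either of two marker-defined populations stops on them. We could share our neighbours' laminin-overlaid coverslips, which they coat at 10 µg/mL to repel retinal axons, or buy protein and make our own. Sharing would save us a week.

Their coating was chosen for a different cell doing a different thing. Responses have separate thresholds, and a capable cell below its own can look just like an incapable one. An antibody that recognises one receptor variant on donor immune cells, for instance, can barely stain engineered cells carrying that variant, probably because they display less receptor.

Retinal repulsion is your equivalent of the bright donor sample: it shows that the reagent works, but not that there is enough to halt forebrain neurons. You could wrongly call them indifferent. For chick cells this is only a suspicion, but in mouse cultures EphB1-Fc repels interneurons at 10 µg/mL, while striatal accumulation appears at 50.

So make your own, and test fivefold higher before calling either population unresponsive. Coat at 10 and 50 µg/mL side by side, each with Fc-only controls matched in molarity and clustering antibody. Count the populations separately. If dose is limiting, a preference should emerge at 50 while the controls stay even.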